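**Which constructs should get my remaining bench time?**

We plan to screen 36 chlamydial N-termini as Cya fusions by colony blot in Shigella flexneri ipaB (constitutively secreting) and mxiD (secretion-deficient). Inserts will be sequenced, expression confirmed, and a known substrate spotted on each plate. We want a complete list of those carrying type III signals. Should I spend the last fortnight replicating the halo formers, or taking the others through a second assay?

**Best answer**

Most people would worry about halos from leaky cells, but your mxiD colonies already control for nonspecific release.

I would look harder at the word "complete", because it means using one quick test both to admit candidates and to reject them. A test can be trustworthy for the first job and poor at the second. Its positive control won't warn you, since detecting one true case doesn't show that all true cases are detectable.

The colony blot is such a test. Expressed fusions can give no halo on a good plate and still be secreted in liquid, for unknown reasons. If your list is rich in real substrates, you might lose a third of the signals, though other lists may lose fewer. Replicating the positives would recover none of them.

So take your second option. Accept halos confined to ipaB, and grow every other fusion to exponential phase in liquid, in both strains. Separate pellet from supernatant, concentrate the supernatant about 25-fold relative to the pellet, and immunoblot for Cya. Reprobe each construct to confirm that cAMP receptor protein stays in the pellet and that IpaD reaches the ipaB supernatant.

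Then weigh each supernatant band against expression, with known secreted and non-secreted fusions alongside. Record "signal" when a clear share is released by ipaB alone, and "no signal" when an expressed fusion is absent from the supernatant or a very abundant one leaves only a trace.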